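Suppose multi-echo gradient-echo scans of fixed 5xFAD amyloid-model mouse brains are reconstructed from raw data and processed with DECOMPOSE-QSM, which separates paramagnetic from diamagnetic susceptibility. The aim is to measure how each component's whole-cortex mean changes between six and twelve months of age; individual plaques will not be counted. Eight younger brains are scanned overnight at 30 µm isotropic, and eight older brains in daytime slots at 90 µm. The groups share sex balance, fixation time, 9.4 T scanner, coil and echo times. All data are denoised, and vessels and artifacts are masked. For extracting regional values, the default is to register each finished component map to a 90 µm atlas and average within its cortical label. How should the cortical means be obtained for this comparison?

The comparison requires that identical tissue yield the same component means under either protocol. Sex balance, fixation time, field strength, coil and echo times are matched, and vessels and artifacts are masked. Voxel size, however, differs 27-fold in volume and coincides exactly with age. The default assumes that resampling finished maps to 90 µm removes this difference.

For a quantity that averages linearly, that would be nearly true, and a whole-cortex mean would hardly depend on whether plaques were resolved. DECOMPOSE instead fits a nonlinear model to each voxel's multi-echo signal, built from magnitude and phase-derived susceptibility. Fitting and then averaging need not equal averaging the signal and then fitting.

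The difference could be negligible if cortex were uniform between 30 and 90 µm, but plaques and their associated iron are tens of micrometres across. A deposit may dominate a 30 µm voxel and register directly in its susceptibility. At 90 µm, opposing sources partly cancel in phase, and their separate contributions must be inferred from signal evolution under idealized dephasing assumptions. The method aims to recover such mixtures, but nothing guarantees equal recovery at both scales. Because each component has a fixed sign, the discrepancies need not cancel across the cortex, and could mimic or conceal an age effect. Neither denoising nor registration corrects this.

Resolution must therefore be matched before fitting, which the raw data allow. Averaging magnitude images would omit the dephasing within a larger voxel, so the matching must use complex data. Noise can also bias sign-constrained components, and equal voxel size does not ensure equal noise.

The means should be obtained by cropping each echo of the younger brains' complex k-space to the older scans' 90 µm extent, with matching filtering. Compare noise at that stage and, if it differs materially, add complex noise to the cleaner data to match. Then run both groups through identical denoising, phase processing, QSM, DECOMPOSE and masking, and only afterwards register to the atlas and average within the cortical label.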